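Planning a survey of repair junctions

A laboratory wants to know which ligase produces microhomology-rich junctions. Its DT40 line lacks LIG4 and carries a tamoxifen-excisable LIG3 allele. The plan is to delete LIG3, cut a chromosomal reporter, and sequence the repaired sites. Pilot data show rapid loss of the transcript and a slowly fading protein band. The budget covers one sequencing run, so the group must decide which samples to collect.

First locate the interval when ligase activity is gone but the cells are healthy, because cutting and repair must both fit inside it. Activity usually collapses by days 2 to 3, and apoptosis starts near day 4. The band outlasts this interval, so waiting for a blank lane means sequencing dying cells.

Prepare whole-cell extracts from induced and uninduced cultures daily through day 5, plus day 3.5, and score apoptosis in parallel. Incubate 1 µg with 50 ng of cohesive-ended linear plasmid in ATP and magnesium buffer for one hour at 25°C. Deproteinize, run a gel, and compare products/(products + linear substrate) with diluted control extract. This reaction mainly reports LIG3, even with LIG1 present. Laboratories report mixed results, so let your own curve set the schedule.

Cut the reporter once activity bottoms out, typically on day 3, and harvest before apoptosis rises. Junctions may still form, since LIG1 supports alternative end joining inside cells. Before assigning them to LIG1, exclude traces of LIG3 using null cells sustained by another mitochondrially targeted ligase.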